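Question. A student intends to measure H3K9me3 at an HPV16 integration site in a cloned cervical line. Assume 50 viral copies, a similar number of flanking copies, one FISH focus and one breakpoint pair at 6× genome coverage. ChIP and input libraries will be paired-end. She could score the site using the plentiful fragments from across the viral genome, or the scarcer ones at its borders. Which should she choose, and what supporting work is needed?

Model answer. The first option gains precision by pooling material whose origin cannot be read from its sequence. Pooling describes one source only when there are no others, and finding just one is weak evidence if the search is uneven.

Shallow sequencing readily finds the amplified junctions of alternating viral and host DNA. It can miss a virus-only array in the same cells, probably because that array has only two host junctions. Internal viral fragments would come from both. If the unseen array were heavily marked, she could declare the mapped site heterochromatic when it was open.

She should choose the borders, using junction-spanning fragments and flanking DNA, and report viral ChIP/input as an average across all arrays. The single focus, single breakpoint pair and agreeing copy numbers do not entitle her to place all 50 copies at the site. She must first apportion them with a single-cutter Southern blot, where the junction bands' fraction of viral signal approximates the fraction in alternating repeats. A 7.9 kb band points to tandem virus once a non-cutter digest excludes episomes. She should compare that estimate with fiber-FISH at the same passage, examining roughly a hundred virus-positive fibers and keeping those that lack the flanking colour.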